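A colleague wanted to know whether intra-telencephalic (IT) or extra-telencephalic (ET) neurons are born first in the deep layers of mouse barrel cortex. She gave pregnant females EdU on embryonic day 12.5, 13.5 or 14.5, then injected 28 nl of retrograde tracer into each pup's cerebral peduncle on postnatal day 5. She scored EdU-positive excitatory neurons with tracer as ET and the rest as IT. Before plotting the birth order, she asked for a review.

The IT class needs its own label. Small peduncle injections mainly capture neurons born on day 13.5 and miss the day 12.5 cohort, which also lacks callosal labeling. Calling those cells IT can reverse the apparent birth order.

Repeat the experiment by saturating the corpus callosum with 0.5% fluorescent cholera toxin B on postnatal day 5, before IT neurons prune their transient callosal axons. On day 10, confirm that most upper-layer neurons in the opposite hemisphere are labeled, and count tracer-positive cells there as IT. Report cells that neither route labels separately.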